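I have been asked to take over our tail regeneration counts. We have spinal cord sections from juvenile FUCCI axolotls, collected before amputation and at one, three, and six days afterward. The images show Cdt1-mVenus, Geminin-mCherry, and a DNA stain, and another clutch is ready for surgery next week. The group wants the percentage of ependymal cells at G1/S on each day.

I should give next week's animals EdU until fixation, trying twelve hours to exceed the roughly nine of G2 plus M. This reporter shows both colors at G1/S and again at G2/M, so our current images are ambiguous, and a short pulse would label neither group. With mitoses counted separately, I will call unlabeled double positives G1/S, divide them by all ependymal nuclei, and call labeled ones G2/M. Mitoses should be labeled and mVenus-only nuclei essentially unlabeled. Other labs' findings vary, so I will check the color order in live cells too.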